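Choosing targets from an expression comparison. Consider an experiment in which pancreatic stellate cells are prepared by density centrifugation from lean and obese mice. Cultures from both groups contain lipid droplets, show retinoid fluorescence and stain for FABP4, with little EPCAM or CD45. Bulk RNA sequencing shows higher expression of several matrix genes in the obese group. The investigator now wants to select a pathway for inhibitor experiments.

A target taken straight from this gene list may reflect which cells were collected, with no change occurring inside stellate cells at all. Mesothelium from the pancreatic surface can pass all these quality checks while making up about a third of a culture. If one group yields less of it, fibroblast genes will appear induced in that group.

Before ranking pathways, inspect Msln and Upk1b in every sample alongside the fibroblast genes Dpt and Ly6a. Substantial Msln and Upk1b expression indicates a mixture. Be especially cautious about candidates that rise as these two fall. Next, stain cultures of the same age for GPM6A and SCA1, scoring mesothelium and fibroblasts respectively against all nuclei. Direct counting matters because evidence on typical contamination is sparse.

Where mesothelium is appreciable, repeat the comparison with cells sorted as SCA1-positive, retinoid-positive and negative for F4/80, CD31 and CD45. Confirm loss of Msln and Upk1b with retention of Dpt, and check Acta2 against unsorted cultures for activation. Pursue the pathways whose differences survive purification.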